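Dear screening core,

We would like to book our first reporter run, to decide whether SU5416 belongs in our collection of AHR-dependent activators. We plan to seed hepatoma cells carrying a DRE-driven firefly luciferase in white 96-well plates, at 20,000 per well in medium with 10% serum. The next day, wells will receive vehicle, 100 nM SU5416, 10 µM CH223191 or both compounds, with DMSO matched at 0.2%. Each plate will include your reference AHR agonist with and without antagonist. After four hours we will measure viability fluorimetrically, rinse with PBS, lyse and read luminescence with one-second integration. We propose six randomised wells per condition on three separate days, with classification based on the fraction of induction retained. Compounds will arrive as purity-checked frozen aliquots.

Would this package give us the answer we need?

Between dosing and the final light reading, SU5416 could be lost or could distort the signal in several ways. It is hydrophobic and can isomerise in light, so serum binding and handling may lower the active concentration. It is nevertheless a potent AHR agonist, and fresh aliquots with a four-hour exposure make 100 nM reasonable. Its colour is unlikely to matter at that concentration after rinsing. Toxicity from kinase inhibition is covered by the viability reading, and direct effects on luciferase are a lesser concern at this dose.

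The harder step is the inference from antagonist response to receptor dependence. CH223191 competes for the ligand-binding pocket, but its effectiveness depends strongly on the agonist. It blocks dioxin-like halogenated compounds well, yet inhibits some other genuine AHR agonists poorly. SU5416 is a structurally different indolinone, so a hundredfold excess of antagonist does not guarantee blockade. It could still occupy AHR, drive nuclear entry and pairing with ARNT, and induce luciferase while CH223191 is present, though labs report mixed results on whether it does.

The reference agonist does not close this gap. Its suppression shows that the antagonist works against that particular ligand, without showing that it works against SU5416. Strong suppression of SU5416 would support AHR dependence, but retained induction could mean either an AHR-independent effect or receptor activation that this antagonist fails to prevent. Classification by the fraction retained would treat both as the same result, and could exclude a true activator very reproducibly. Raising the antagonist concentration would invite solubility and off-target problems without resolving the ambiguity.

The package should be booked with one change: test vehicle, SU5416 and the reference agonist in AHR-knockout or verified knockdown reporter cells alongside matched controls, and base the classification on that comparison. Loss of induction would support inclusion even if CH223191 has little effect. Confidence is high that the antagonist alone cannot justify exclusion, although it is uncertain how much SU5416 activity it would actually leave unblocked in this hepatoma line.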